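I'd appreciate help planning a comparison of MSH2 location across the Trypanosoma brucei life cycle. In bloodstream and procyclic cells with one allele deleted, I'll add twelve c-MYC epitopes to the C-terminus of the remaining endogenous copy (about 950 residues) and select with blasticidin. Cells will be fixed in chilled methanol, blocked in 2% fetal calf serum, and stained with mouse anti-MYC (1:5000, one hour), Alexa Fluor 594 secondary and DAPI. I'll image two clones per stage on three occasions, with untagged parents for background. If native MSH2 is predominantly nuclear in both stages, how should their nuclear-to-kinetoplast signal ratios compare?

The staining will reflect native MSH2 if the fusion reaches its normal location and remains there during fixation. Twelve MYC epitopes add roughly 15 to 20 kDa to a protein of about 105 kDa, and the C-terminal region of MutS proteins contributes to dimerization, so impaired function is possible. To change the prediction, however, the tag would have to prevent most nuclear accumulation. A flexible extension that removes no native sequence is unlikely to do that, and it leaves any N-terminal targeting information intact. Since the tagged allele is the only copy, function can be checked by comparing MNNG sensitivity with that of the untagged heterozygote, as loss of mismatch repair increases tolerance.

Methanol can extract some soluble protein, but it would have to remove most nuclear MSH2, or do so selectively in one stage, to obscure the pattern. It generally precipitates proteins of this size in place and preserves the linear MYC epitope, so such a loss is unlikely.

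The kinetoplast measurement is the less precise part of the ratio. The structure is small, its signal may be near background, and it lies in a thicker part of the cell, closer to the nucleus, in procyclic forms. The two organelles are still readily resolved with DAPI, and the untagged parents establish background for each stage. A small denominator could shift the numerical ratio considerably, but would not make a nuclear protein appear enriched at the kinetoplast.

Both stages should therefore show nuclear-to-kinetoplast ratios well above one, with broadly similar images of clear nuclear staining and little signal over the kinetoplast. The ratios need not be identical. Nuclear and kinetoplast intensities should also be reported separately, and where the latter is indistinguishable from the untagged control, the ratio should be treated as a lower bound.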